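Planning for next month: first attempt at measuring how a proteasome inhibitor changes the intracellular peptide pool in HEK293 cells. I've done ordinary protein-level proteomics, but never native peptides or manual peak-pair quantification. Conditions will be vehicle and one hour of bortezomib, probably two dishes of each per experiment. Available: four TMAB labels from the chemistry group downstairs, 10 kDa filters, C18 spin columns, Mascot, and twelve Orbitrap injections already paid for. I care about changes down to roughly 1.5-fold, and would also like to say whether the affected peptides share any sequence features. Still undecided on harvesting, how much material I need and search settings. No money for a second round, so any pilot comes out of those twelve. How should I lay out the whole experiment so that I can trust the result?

I'd run four independent experiments, each pooling two vehicle and two treated dishes, rotating labels. Allocate two injections to a pilot, eight to duplicate runs and two as spares.

- Pilot one extract split across all four labels, aiming for CVs below 20%.
- Use one confluent 15 cm dish per channel. Wash in PBS, heat in water (80°C, 20 minutes) to stop proteolysis, chill, acidify to 10 mM HCl and spin.
- Label in phosphate at pH 9.5, quench with glycine, pool, pass through prerinsed filters, treat with hydroxylamine and desalt.
- Search without enzyme at 10 ppm, allowing TMAB (including trimethylamine loss), acetylation and oxidation. Add Tyr/His mono- and diiodination and Cys cyanylation, which TMAB impurities can cause unevenly between labels, mimicking changes.
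- Exclude all Cys, Tyr or His peptides, even unmodified ones, unless their pilot channels match with negligible side products.

Test log peak-area ratios across experiments. Normalize to cell number, since bortezomib can shift most peptides, often upward. Compare affected peptides' terminal residues against all quantified peptides, reporting excluded residues as untested.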